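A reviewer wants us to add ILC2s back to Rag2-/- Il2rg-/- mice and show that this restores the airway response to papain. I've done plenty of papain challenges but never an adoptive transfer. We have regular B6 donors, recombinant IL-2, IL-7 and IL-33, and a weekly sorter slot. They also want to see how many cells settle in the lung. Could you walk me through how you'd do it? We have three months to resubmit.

I'd expand ILC2s in donors, sort once, and grow them up for intravenous transfer. Check that your recipients are on a B6 background, since BALB/c and mixed strains are common.

Give five donors 0.5 µg IL-33 intranasally for three days and harvest lungs two or three days later. Sort live CD45+ Lin- CD90.2+ CD25+ ST2+ cells, including CD3, CD5, both TCRs and NK1.1 in your lineage cocktail. Expect tens of thousands per donor. Culture for 7 to 14 days in complete RPMI with 2-mercaptoethanol and 10 ng/ml each of IL-2, IL-7 and IL-33. Withdraw IL-33 for the last two days to reduce baseline activation.

Inject 200,000 washed cells per sex-matched recipient, wait two weeks, then run your usual challenge. Compare papain with and without cells, cells with saline, and papain-treated B6 mice, using about six per group. The saline group matters because activated ILC2s can cause eosinophilia themselves. Measure BAL eosinophils, IL-5, IL-13 and mucus.

Count lung ILC2s with beads, using the saline group for settlement because papain drives expansion. Give intravenous anti-CD45 three minutes before euthanasia to exclude circulating cells. Keep ST2 and CD25 in the counting gate, since host lungs can retain a few Lin- CD127+ GATA3+ cells that lack both. Not every lab sees these, so use untransferred mice to establish your own background.

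Pilot three recipients in the first five weeks, leaving time for two overlapping experiments. If cultures struggle, pool more donors and transfer 50,000 to 100,000 freshly sorted cells.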